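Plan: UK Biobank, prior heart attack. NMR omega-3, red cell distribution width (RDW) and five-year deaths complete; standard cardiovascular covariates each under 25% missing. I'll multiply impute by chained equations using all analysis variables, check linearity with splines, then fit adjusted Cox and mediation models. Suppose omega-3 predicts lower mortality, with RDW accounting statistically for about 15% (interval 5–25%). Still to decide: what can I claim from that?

My first question is whether imputation could have manufactured this pattern. Omega-3, RDW and deaths are all observed, so only the adjustment variables are being filled in. Using all analysis variables preserves their relationships with exposure, mediator and outcome, provided survival enters as the event indicator and cumulative hazard. To create the result, the missing values would have to differ sharply from what the observed data predict, in covariates that are also strong confounders. With under a quarter missing for each, I'd expect a small shift at most. A complete-case comparison is a reasonable check, but I see no reason to distrust the imputation.

Next I wonder what the 15% means. Hazard ratios can change when a variable is added even without mediation, but that effect is small when deaths are uncommon, as they should be over five years in these volunteers. It is unlikely to explain the estimate.

The real limit is on causal interpretation. Omega-3 and RDW come from the same baseline visit, so I can't establish which influenced which. Frailty, inflammation or poor nutrition could lower omega-3, raise RDW and increase mortality, and it wouldn't take much residual confounding to produce a share this modest. That leaves the statistical description intact, but it prevents me from calling it a mechanism.

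So I can claim that, among UK Biobank participants with a prior heart attack, higher omega-3 is associated with lower five-year mortality after adjustment, and that RDW statistically accounts for a modest part of that association, about 15% with an interval of 5–25%. Most of the association is not accounted for by RDW. The finding is compatible with a partial red-cell pathway, but it doesn't show that raising omega-3 would lower RDW or prevent deaths.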